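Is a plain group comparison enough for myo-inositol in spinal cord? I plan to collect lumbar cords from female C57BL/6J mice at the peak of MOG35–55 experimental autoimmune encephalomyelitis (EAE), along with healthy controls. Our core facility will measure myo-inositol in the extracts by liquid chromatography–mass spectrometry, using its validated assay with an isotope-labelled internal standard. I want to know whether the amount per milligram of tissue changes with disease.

Yes, the ordinary comparison is enough. There is a known difficulty with myo-inositol in this tissue, but it belongs to in vivo MR spectroscopy. There, glycine is plentiful and overlaps myo-inositol at 3.56 ppm, so both have to be fitted, and their sum is reported if they cannot be told apart.

Your measurement uses retention time and mass. Glycine has a molecular mass of about 75 and myo-inositol about 180, so glycine will not be counted in your myo-inositol peak. A tissue assay like yours is just what someone with an ambiguous spectrum would turn to.

Collect and freeze all the cords in the same way, weigh them, and add the internal standard at extraction. Randomise the injection order and include the facility's usual blanks and quality controls. Convert each ratio of analyte to standard into an amount using the calibration curve, then divide by tissue mass.

Compare the groups with each mouse as one observation, and report the difference and its confidence interval as a change in myo-inositol.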